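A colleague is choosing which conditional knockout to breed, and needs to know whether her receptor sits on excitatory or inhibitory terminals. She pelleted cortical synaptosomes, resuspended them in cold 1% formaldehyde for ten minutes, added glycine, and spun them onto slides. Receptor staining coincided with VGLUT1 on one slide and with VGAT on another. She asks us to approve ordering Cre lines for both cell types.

Hold the order, because the receptor signal could belong to an attached neighbor. Even this mild, quenched formaldehyde treatment clumps synaptosomes in suspension, and pelleting aggregates them with no fixative at all. Repeat with fresh material, few spins and no idle time. Give it 10 minutes in 2 mM EGS, an amine crosslinker, then add glycine. Let the negatively charged terminals bind positively charged glass on their own. Stain VGLUT1 and VGAT together this time, and choose the lines from the receptor pattern only if particles bearing both transporters are rare.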